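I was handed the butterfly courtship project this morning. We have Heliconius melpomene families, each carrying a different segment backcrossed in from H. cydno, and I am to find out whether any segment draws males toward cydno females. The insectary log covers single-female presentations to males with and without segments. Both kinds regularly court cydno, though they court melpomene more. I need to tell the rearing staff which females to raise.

The standard design offers both pure species, and its weakness is that near-total rejection of the donor can hide a real effect of one segment. In that situation I would want F1 females as a milder target alongside melpomene. But the log says even segment-free males regularly court cydno, so nothing is pinning my scores at zero. I'll request the two pure species and divide each family's carriers evenly between them. I'll then compare cydno and melpomene courtship within each family, so that differences in general eagerness don't pass for preference.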